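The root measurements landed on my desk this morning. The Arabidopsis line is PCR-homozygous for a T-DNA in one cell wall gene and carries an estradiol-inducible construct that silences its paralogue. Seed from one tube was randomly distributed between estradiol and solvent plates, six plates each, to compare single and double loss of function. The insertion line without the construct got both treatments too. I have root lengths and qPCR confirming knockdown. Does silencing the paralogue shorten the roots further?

With single and double mutants sharing an insertion, I first ask how each group got its chromosomes. Lines founded by separate crosses or selected plants can fix different rearrangements beside the T-DNA while giving the same PCR bands. In that case I would want long reads from each line.

Here the single and double conditions come out of one tube, assigned at random. No breeding step separates them. Even if the seed is structurally mixed, each version has the same chance of landing on either treatment, so it could add scatter but cannot systematically track estradiol. Sequencing the groups separately would just sample one population twice.

I'll do the normal analysis. I'll average root length within each plate, treat plates as replicates, and estimate the estradiol minus solvent difference with a confidence interval. The same contrast within the line lacking the construct measures what estradiol itself does, and the line-by-treatment interaction tests for shortening beyond that. If it is there, I'll report that inducing the knockdown reduces root growth in this mutant background.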